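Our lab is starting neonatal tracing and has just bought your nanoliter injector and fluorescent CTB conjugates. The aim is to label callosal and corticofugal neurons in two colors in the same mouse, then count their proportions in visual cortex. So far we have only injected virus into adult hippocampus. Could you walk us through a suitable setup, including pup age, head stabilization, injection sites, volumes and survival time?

Start at P5 or P6 and perfuse 48 to 72 hours later. Use isoflurane (about 3% induction, 1.5 to 2% maintenance), warmth and approved analgesia. Replace adult ear bars with soft cups or a clay mold.

Through a 20 to 30 µm glass tip, inject 0.5% CTB at about 50 nl/min, waiting a minute before withdrawing. Put one color in contralateral visual cortex, using three or four 50 nl sites, 0.3 to 0.5 mm deep. This reaches only some callosal axons, so for overall proportions, saturate the callosum itself instead (two sites, about 460 nl each). That approach comes from somatosensory cortex, so pilot it for visual fibers. Put the other color ipsilaterally, using 50 to 100 nl in visual thalamus for layer 6 or superior colliculus for layer 5, avoiding the cortex you'll count.

Establish coordinates from lambda with dye first. Count matched regions against NeuN, since callosal cells cluster at the V1/V2 border, and verify every injection site. Report unlabeled cells separately, since either tracer misses some, and remember that many callosal axons at this age are later pruned.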